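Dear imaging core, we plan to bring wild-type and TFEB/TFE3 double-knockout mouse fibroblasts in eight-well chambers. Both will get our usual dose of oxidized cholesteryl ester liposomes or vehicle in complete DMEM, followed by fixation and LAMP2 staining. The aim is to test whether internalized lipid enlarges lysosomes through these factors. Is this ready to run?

Your design attributes any difference to one consequence of losing the genes. Losses tend to spread through shared machinery, making that consequence look too important. Silencing one synaptic gene in flies, for example, can lower its partners too, possibly because they are regulated together.

Here uptake could fall, and you would mistake undelivered lipid for a blocked response. Even fed, these knockouts can accumulate less dextran and no detectable liposomal cholesterol. Experience elsewhere is mixed, so please check yours before booking.

Run a dose and time series, measuring washed cells' cholesterol above vehicle per milligram of protein. Alongside it, give a short pulse of dextran carrying a pH-insensitive dye. Then bring chambers dosed to equal internal load, together with your equal-dose pair.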